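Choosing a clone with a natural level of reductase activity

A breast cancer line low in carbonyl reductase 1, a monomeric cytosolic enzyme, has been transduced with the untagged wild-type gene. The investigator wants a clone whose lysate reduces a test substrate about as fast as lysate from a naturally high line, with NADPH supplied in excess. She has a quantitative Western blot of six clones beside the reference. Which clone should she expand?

Begin with what produces each signal. Within the blot's linear range, the normalised band is B = aP, where P is the amount of enzyme per unit of lysate protein and a is the detection factor. Activity under fixed conditions is V = kfP, where k is the rate per working molecule and f is the fraction able to work. Eliminating P gives:

V(clone)/V(reference) = [B(clone)/B(reference)] × [f(clone)/f(reference)].

Equal bands thus imply equal activity whenever the working fractions agree. That condition can fail for the cystine transporter SLC7A11, whose added copies probably compete for the partner SLC3A2 to reach the cell surface. There, one matches measured uptake and expects the engineered line to need more protein.

This reductase is a cytosolic monomer. It requires no shared partner or delivery to a membrane, both lines make the same protein, and the assay supplies its cofactor. The ratio of working fractions can reasonably be set to one, leaving the activity ratio equal to the band ratio. She should expand the clone whose normalised band is closest to the reference.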